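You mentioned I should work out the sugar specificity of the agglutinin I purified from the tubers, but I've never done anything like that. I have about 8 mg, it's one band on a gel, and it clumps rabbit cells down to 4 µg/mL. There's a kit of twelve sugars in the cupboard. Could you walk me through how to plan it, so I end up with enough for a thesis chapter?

Use haemagglutination inhibition: the sugars that stop clumping at the lowest concentrations are the ones that bind best at the sites holding the cells. The whole screen should take under 1 mg, so freeze the rest in small aliquots after checking that one survives thawing.

- Make 200 mM sugar stocks in PBS, or as high as they dissolve. Neutralise any acidic sugars or amino sugar salts.
- Titrate the lectin on each day's cells. Your working solution is four times the lowest concentration that agglutinates, about 16 µg/mL if measured the same way.
- In a U-bottom plate, make twofold dilutions of each sugar, 25 µL per well. Add 25 µL of lectin and leave for 30 to 60 minutes at room temperature.
- Add 50 µL of 2% washed rabbit cells and read after an hour. A mat means agglutination, and a tight button means inhibition. Photograph every plate.
- Include cells alone, cells with lectin, and cells with each sugar at its highest concentration.
- Record the lowest fully inhibitory concentration, stating whether it's before or after adding cells. Repeat on three days, and treat one-well differences as noise.

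Then buy a few relatives of your best inhibitor. Its α and β methyl glycosides reveal anomeric preference, and disaccharides reveal linkage preference.

Don't be discouraged if all twelve fail, as many tuber lectins need larger glycans. Potato lectin prefers chitin oligomers, and those from taro and its relatives are often inhibited by asialofetuin but not simple sugars. I'd order fetuin, asialofetuin, mucin and yeast mannan now, and test from 1 mg/mL downwards.

For the chapter, build around a table of inhibitory concentrations and relative potencies. Call the negatives "non-inhibitory" rather than "non-binding", since this assay would miss binding at a separate site. Allow about 2 mg for heat and pH stability, EDTA treatment with metal add-back, native size by gel filtration, and identification by mass spectrometry. Send 0.2 mg or so for a glycan array if you can. With the purification, that should make a solid chapter and leave enough for calorimetry on your best ligand.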